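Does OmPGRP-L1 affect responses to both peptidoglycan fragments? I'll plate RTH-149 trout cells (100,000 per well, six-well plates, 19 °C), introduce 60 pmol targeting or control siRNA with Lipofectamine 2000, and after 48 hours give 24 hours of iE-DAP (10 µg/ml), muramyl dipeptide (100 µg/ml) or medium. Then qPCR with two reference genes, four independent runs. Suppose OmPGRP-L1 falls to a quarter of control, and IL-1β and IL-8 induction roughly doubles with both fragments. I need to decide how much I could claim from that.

The amounts are a useful starting point. Assuming about 2 ml per well, 60 pmol gives roughly 30 nM siRNA, an ordinary dose. Trout cells divide slowly at 19 °C, so 100,000 cells are unlikely to overgrow the well, exhaust the medium or dilute out the siRNA in 72 hours. The fragments are at roughly 30 µM for iE-DAP and 200 µM for muramyl dipeptide, generous but reasonable for ligands that enter cells inefficiently. Saturation of the response could conceal an effect of knockdown, but the doubling shows that there was room for an increase.

The lipid or double-stranded RNA could itself alter an immune gene such as OmPGRP-L1. However, the control cells receive the same lipid and the same amount of duplex for the same time. Any sequence-independent effect is shared, so it cannot plausibly account for a fourfold difference in OmPGRP-L1 or a twofold difference in induction. The medium-only wells also reveal whether knockdown shifts basal cytokine expression, including any fall that would inflate fold induction.

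A sequence-specific off-target effect is not covered by that control. It would have to enhance both cytokine responses, which is possible through a shared regulator, but nothing here favours that over the measured 75% loss of a transcript encoding a peptidoglycan recognition protein. A second, non-overlapping siRNA would strengthen the attribution.

The result would support the claim that OmPGRP-L1 dampens IL-1β and IL-8 transcript responses to both fragments in RTH-149 cells, with about 75% mRNA knockdown roughly doubling induction at these doses after 24 hours. It would not establish direct binding, fragment degradation, action on NOD1 or NOD2, or altered cytokine secretion. Since some protein probably remains, complete loss might have a larger effect.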